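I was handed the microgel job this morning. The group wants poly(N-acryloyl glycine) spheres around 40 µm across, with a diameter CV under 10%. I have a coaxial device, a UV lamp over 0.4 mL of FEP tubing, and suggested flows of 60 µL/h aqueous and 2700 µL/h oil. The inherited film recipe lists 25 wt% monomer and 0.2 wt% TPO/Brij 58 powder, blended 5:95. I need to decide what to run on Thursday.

If I copy that recipe, I am also adding 0.19 wt% Brij 58. A film tolerates that, but at my nozzle it would lower interfacial tension and probably cause jetting, leaving tiny particles of assorted sizes. So the powder is my main decision.

I'll run photorheology at 0.1, 0.01 and 0.001 wt% and take the lowest that gels dependably. If the rheometer is booked, I'll go straight to 0.001 wt%. That means dispersing 10 mg in 10 g of water and including 50 mg of this stock in 5 g of aqueous phase.

How do I get a full cure with so little? I'll leave the monomer at 25 wt%, near pH 3 and free of calcium, and add time. My coil gives only 0.4/2.76 hours, or about nine minutes. Rewinding it to 1.0 mL gives about 22, which must also cover ten film gel times.

I don't know where jetting begins on this device, so I'll watch the nozzle, size 100 particles in oil and check conversion by FTIR. If they are undercured, I'll add tubing before powder.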